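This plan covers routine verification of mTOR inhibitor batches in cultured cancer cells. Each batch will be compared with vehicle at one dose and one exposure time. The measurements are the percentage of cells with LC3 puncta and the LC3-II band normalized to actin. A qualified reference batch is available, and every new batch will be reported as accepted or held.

Determine which way the reference moves LC3 before fixing any criterion. When basal flux is high, active inhibitor can accelerate autophagosome removal enough to lower both readouts, so demanding an increase could fail good batches. This behavior has limited documentation and must be checked locally. Derive limits from treated-to-vehicle ratios in at least three independent reference runs, including chloroquine alone and with drug. If the reference produces a decrease, accept only batches that match it, whose decrease chloroquine prevents, and that eliminate phospho-S6 in the absence of chloroquine.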